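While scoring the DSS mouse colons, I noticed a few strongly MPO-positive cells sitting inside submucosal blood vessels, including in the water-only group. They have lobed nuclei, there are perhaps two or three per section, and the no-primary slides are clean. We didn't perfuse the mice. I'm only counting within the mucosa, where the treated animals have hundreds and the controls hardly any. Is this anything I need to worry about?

No, this is normal. Strongly MPO-positive cells with lobed nuclei inside vessels are circulating neutrophils, caught there when the tissue was fixed. Two or three per section is unremarkable in unperfused mice, including healthy ones, and your clean no-primary slides argue against endogenous peroxidase as the source.

They won't affect your result, because they lie outside the mucosa you are counting. In fact, they make a handy internal positive control, showing that the stain worked in the water-only sections and that those low mucosal counts are believable.

Carry on scoring as you are, with no need to restain or to perfuse the next cohort. Just apply the same rule to any cell clearly within a mucosal vessel in both groups, and state in your methods that counts were restricted to the mucosa and excluded intravascular cells.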